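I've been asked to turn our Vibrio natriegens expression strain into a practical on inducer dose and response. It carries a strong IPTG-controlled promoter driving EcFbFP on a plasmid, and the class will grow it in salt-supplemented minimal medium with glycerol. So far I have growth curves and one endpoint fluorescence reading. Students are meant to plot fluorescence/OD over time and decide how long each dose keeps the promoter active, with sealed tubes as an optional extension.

The exercise assumes that a steady promoter gives a level ratio in balanced growth. With this reporter, I can't count on it. In E. coli, heavy EcFbFP expression in minimal medium, particularly with glycerol, can drag the ratio down by itself. Proteolysis explains some of that, while exhaustion of flavin mononucleotide is only a hypothesis. The evidence comes from a single strain over a short growth window, so I have to find out what Vibrio does. Otherwise the class might time a shutdown that never happened.

My main decision is to build an iLOV version and check it against a GFP version, changing nothing else in the plasmid or host. I won't bother tagging EcFbFP for degradation, since that doesn't solve the problem.

For the pilot, I'll grow all three in the class medium with vigorous shaking, because GFP needs oxygen. I'll cover 0.01 to 10 mM IPTG and include cells with no reporter.

The flavin proteins get 450 nm excitation and 495 nm emission. My working quantity, c, is fluorescence/OD less the reporter-free ratio. With iLOV roughly eightfold dimmer than EGFP, I can't skip that subtraction.

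Next I'll locate the straight stretch of ln(OD) for each culture and fit μ. Comparing those rates will expose burden, though equal growth won't prove that a reporter is faithful. Over the same stretch I'll fit s from ln(c) versus time, giving net production per biomass as c(μ + s). An s around zero is steady state. Around −μ, the signal halves every doubling with no net production. Below that, something besides growth is removing it.

A trend goes into the answer key as promoter behavior only if GFP reproduces it. For any mismatch, I'll take three exponential-phase samples and load equal biomass on a Western. Diminishing protein would point to breakdown or lower synthesis, and unchanged protein with less light would point to missing flavin. Then I'll choose a reporter and medium that do match GFP.

The sealed tubes stay qualitative until I've compared iLOV with mRNA under those conditions.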